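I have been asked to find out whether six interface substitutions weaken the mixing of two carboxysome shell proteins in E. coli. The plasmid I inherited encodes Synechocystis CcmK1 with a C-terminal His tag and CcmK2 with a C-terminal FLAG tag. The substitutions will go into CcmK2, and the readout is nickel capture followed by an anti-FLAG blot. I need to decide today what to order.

I should order the six mutants in the plasmid as it stands. CcmK proteins generally tolerate C-terminal tags better, and that arrangement reports association between CcmK1 and CcmK2 well.

I would hesitate if the pair were CcmK3 and CcmK4. C-terminally tagged CcmK4 appears to be proteolysed, and tagging both at the same end can leave too faint a signal for ranking mutants. That pair needs His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. An untested pair would need all four combinations of tag positions compared first. Mine is neither, so rebuilding would only delay the work.

I will grow the mutants beside wild type at 37°C and induce with 0.2 mM IPTG for three to four hours. His-tagged CcmK1 co-expressed with FLAG-tagged CcmK1 will show what efficient mixing looks like. Before reading any FLAG lane, I will check bait recovery on a stained gel and partner levels in the soluble lysate. Less partner in the eluate, with both of those unchanged, will indicate weaker association.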